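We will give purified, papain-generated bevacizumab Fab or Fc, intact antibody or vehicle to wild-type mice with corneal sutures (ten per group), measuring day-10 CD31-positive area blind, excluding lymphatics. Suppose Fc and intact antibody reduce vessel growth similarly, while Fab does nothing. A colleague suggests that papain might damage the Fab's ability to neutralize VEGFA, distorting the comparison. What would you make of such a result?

Your colleague's concern depends on the Fab having useful neutralizing activity to lose. Bevacizumab is directed against human VEGFA and neutralizes the mouse protein poorly, if at all, so even a perfect Fab should do little in wild-type mice. Papain also cuts at the hinge and normally leaves the binding site intact. Most importantly, damage to the Fab couldn't explain why Fc alone matches the whole antibody.

If the conclusion did turn out wrong, I would look at what travelled with the Fc during purification, since the vehicle group can't reveal that. Protein A collects undigested antibody along with Fc. However, a few percent carryover would reproduce the full effect only if the intact dose were far above saturation, and you would still have to explain how that antibody worked without neutralizing mouse VEGFA. Residual papain or endotoxin fits poorly too: the intact antibody never met papain, and endotoxin generally promotes corneal vessel growth.

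The other unseen difference is exposure. Fab lacks FcRn recycling and can clear faster, so its negative result is weaker evidence taken alone. But longer exposure wouldn't give it a target it barely recognizes, and the positive Fc result would stand regardless.

I would read this as Fc-mediated suppression of corneal blood vessel growth, independent of VEGFA neutralization, with papain damage an unlikely explanation. A nonreducing gel and a human VEGFA binding assay would cheaply confirm the fragments' quality. The more informative next experiment is an irrelevant human IgG1 or recombinant Fc, which should reproduce the effect, followed by Fcγ receptor-deficient mice to identify the pathway.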